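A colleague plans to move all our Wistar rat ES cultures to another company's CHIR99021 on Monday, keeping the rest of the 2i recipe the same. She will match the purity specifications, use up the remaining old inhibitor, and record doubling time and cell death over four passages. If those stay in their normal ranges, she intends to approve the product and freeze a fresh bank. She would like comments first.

A quick approval could certify as healthy a bank in which half or more of the cells have gained or lost chromosomes. Some CHIR99021 does this to rat ES cells within a few passages, even with equal stated purity and unremarkable growth. Contaminants are a possible explanation, though the cause is unsettled.

She should save the old inhibitor and keep the working cultures in it. For the test, one karyotyped vial that has never met the new product should seed two cultures, one per source, at 3 µM CHIR99021 plus 0.5 µM PD0325901. Both need at least three passages, 48 hours apart, followed by karyotyping of about 55 metaphases each, ideally blind.

A clear loss of euploidy disqualifies the product. Poor counts on both sides call for checking the stock, shared reagents and slide preparation, while a borderline difference needs a second thaw and more metaphases. Anything grown in a harmful product should be replaced from unexposed stock, since recovery cannot be assumed.

I recommend postponing Monday's move until the new product meets our banking threshold and the 95% interval on the difference excludes a loss we would refuse.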